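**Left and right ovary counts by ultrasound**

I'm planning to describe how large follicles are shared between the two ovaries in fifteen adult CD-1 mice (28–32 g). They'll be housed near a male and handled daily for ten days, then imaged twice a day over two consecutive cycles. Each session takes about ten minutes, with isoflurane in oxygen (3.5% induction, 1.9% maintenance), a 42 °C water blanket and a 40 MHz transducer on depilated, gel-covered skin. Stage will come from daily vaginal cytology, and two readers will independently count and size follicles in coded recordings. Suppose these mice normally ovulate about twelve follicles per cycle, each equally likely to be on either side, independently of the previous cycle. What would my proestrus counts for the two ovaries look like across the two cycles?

If each of twelve follicles independently falls on either side, I have a binomial count averaging six per ovary, with a standard deviation of about 1.7. Equal chances will therefore often give visibly unequal ovaries.

Could repeated anaesthesia disturb the cycles I'm describing? Anaesthesia and stress can affect the LH surge, but these are brief exposures in habituated mice, and cytology will show any prolonged cycles. A modest delay would move the day of proestrus without favouring either ovary. To change the pattern, the procedure would need to suppress recruitment substantially or act on one side, and neither seems likely. Similarly, ten minutes on the warm blanket should mostly offset anaesthetic heat loss.

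I also wonder whether visible follicles equal ovulatory ones. At 40 MHz, preovulatory follicles of roughly half a millimetre are resolvable, although I might merge neighbours or include some destined for atresia. With a fixed size threshold, an error of about one per ovary would blur individual splits without changing the overall picture.

So I expect about six large follicles per side on average, usually four to eight. For a total of twelve, a 6:6 split occurs about 23% of the time, 7:5 in either direction 39%, 8:4 about 24%, and 9:3 or more extreme about 15%. Across thirty cycles, that means roughly seven, twelve, seven and four cases, with the sides differing by nearly three follicles on average. Variation in the total will broaden this somewhat. The first cycle won't predict the second: roughly four or five mice will have the same side ahead twice, four or five will switch, and six will tie at least once. Both ovaries should be active in virtually every cycle, with no systematic dominance or alternation.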